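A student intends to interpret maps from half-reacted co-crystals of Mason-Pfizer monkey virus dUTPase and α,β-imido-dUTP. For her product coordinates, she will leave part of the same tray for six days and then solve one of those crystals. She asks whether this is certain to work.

**Will this give the right reference?**

Yes, once reaction is complete. For this pair, aged co-crystals place a dUMP oxygen in the extra peak by the α-phosphorus, which soaked dUMP leaves vacant.

**Do six days guarantee completion?**

No. More than 4 days are needed, but surplus analogue can keep substrate bound longer. Her omit maps must lack the β- and γ-phosphates.

**Does filling the peak exclude pentacovalent phosphorus?**

No, both models fit it. Weakened leaving-group density is what favours a mixture. She should proceed, refining substrate together with her aged product.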